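Does a weaker promoter make a tighter switch? Yeast geneticists often expect so, and choose the shortened GALL promoter to keep a gene silent until they add galactose. Yet in raffinose, the sugar used beforehand, it leaks more than the full-length version, probably because shortening breaks a pair of sites needed for repression.

What generalises is that an alteration can make a system look inactive while leaving enough activity to matter. Whether it does depends on what lies downstream. Now take a bacterial problem.

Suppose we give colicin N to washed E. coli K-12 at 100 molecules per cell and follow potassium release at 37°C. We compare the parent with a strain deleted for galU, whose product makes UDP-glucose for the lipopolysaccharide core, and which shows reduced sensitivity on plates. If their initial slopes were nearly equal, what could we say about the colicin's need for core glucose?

Our mutant is the shortened promoter, a presumed zero that nobody has measured. Downstream is a very undemanding process, with a hundred colicins searching among a million lipopolysaccharides. A little glucose probably still gets attached, and that would be plenty. We would read a high baseline and wrongly dismiss the sugar.

So we could say very little. Removing the supplier of a precursor need not mimic removing the enzyme that attaches it. ΔgalU responds almost normally, whereas the transferase mutants ΔwaaG and ΔwaaF release no extra potassium. Plates mislead both ways, because ΔwaaG looks partly sensitive there, just as ΔgalU does. Put both transferase mutants under the electrode at the same dose for seven minutes, in three independent runs, and require them to match untreated cells. Then examine the galU strain's lipopolysaccharide for remaining glucose.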